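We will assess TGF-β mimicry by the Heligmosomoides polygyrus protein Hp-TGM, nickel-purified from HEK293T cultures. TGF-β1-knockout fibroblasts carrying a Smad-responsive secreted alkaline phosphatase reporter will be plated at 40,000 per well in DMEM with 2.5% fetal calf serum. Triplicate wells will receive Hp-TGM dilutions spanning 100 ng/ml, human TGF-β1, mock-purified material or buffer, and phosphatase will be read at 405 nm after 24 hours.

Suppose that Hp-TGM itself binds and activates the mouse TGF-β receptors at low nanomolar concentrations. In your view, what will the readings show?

I first need to check that the dose is adequate. Hp-TGM is roughly 50 kDa, so 100 ng/ml is about 2 nM, within its assumed active range. A 100 µl well then holds about 10^11 molecules, against roughly 10^8 to 10^9 receptors on 40,000 cells, so depletion should be minor. Smad signaling starts within an hour, leaving ample time for phosphatase to accumulate.

Could the signal come from serum instead? At 2.5%, serum supplies perhaps a few tenths of a ng/ml of mostly latent TGF-β. That would register if activated, and the knockout does not remove it. However, this requires a second activity that I have no reason to assume, and direct receptor activation would give a signal regardless. TGF-β carried over from HEK293T cells should be largely removed by purification and would show in the mock material.

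I expect a dose-dependent rise in absorbance at 405 nm with Hp-TGM, clearly above background around 100 ng/ml and leveling off at higher doses, while mock and buffer wells stay near baseline. Human TGF-β1 should respond at lower concentrations, since it acts in the picomolar range. A pan-TGF-β neutralizing antibody should spare the Hp-TGM response, which would demonstrate that it is independent of serum TGF-β.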